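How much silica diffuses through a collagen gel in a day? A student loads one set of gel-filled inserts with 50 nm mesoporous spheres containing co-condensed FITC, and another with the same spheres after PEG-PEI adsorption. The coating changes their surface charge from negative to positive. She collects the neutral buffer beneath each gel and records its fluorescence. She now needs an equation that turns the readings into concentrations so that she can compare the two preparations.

Write the signal as F = B + bC, with blank B, brightness b and concentration C. The coated-to-bare ratio of net signals is then R × C(coated)/C(bare), where R = b(coated)/b(bare). Positive charge suggests R > 1, yet PEG-PEI can lower it to roughly 0.05–0.2. That estimate is tentative, so measure R at equal silica concentrations.

To remove the environmental contribution to b, dissolve samples by rocking overnight in 1 M NaOH. Dye content may still differ, so digest standards from each dosing suspension alongside, in matching buffer. Read at 490 nm excitation and 520 nm emission. Each preparation's slope then gives C = (F − B)/slope, provided the dye crossed within particles.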